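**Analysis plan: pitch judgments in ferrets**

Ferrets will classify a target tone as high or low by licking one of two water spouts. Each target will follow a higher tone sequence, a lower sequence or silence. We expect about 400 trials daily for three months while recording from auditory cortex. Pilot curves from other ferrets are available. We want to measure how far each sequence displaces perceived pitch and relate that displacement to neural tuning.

**Rationale.** Water will be delivered according to each ferret's estimated percept. Scoring by true frequency would train away the measured displacement. Rewarding borderline tones randomly, always or never would also erode it, because the remaining errors are lopsided and compensation still earns water.

**Baseline.** We will train to stable, unbiased performance after silence, then interleave all three contexts. Silent trials let us distinguish perception from spout preference.

**Model.** We will jointly fit

Pr(high) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c),

where x is log frequency relative to the trained boundary, Φ the cumulative normal, λ the lapse rate, S_c sensory noise, D a shared decision bias, and P_c the perceptual shift, zero for silence. The two shifts may differ in magnitude.

**Priors.** P_c will have Gaussian priors, initially from the pilots, D a zero-centered Gaussian, and S_c gamma priors. Flat priors would let boundaries swing for hundreds of trials.

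**Rewards.** Boundaries will start daily at the prior means. Once every condition has appeared, we will update after each trial, rewarding "high" above the posterior mean of P_c and "low" below it. D stays out, so spout preferences remain costly. Targets will be centered on each boundary.

**Between sessions.** We will refit priors hierarchically, regressing P_c on settings such as sound level. Widths will reflect predictive uncertainty, including daily variation.

**Checks.** Beforehand, the code must recover known shifts from simulated reward learners within a session, even with priors two standard deviations wrong. During training, we will regress each final estimate minus a time-independent model's prediction on session number. Shrinking shifts will suggest compensation.

**Limits.** We assume unbiased perception after silence, a common decision bias, and estimation faster than criterion learning. Previously learned compensation would be misread as perception. Support is thin and comes from vision, and stability alone will not establish accuracy.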